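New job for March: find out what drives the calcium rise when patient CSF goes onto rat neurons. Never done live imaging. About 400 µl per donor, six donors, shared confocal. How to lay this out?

I'd first establish which donors give a response, then ask where the calcium comes from and what in the CSF triggers it. Volume is your main constraint, so spend the first week practising with artificial CSF and glutamate until blank additions give flat traces. Book the confocal, arrange cultures to be 14 to 18 days old, and request control CSF now. Handle samples under your human material rules, and freeze single-use aliquots at minus 80°C.

Use glass-bottom 384-well plates, where adding 10 µl to 40 µl gives 20% CSF and about 35 additions per donor. Half-area 96-well plates are easier to handle at similar volumes. Load with 2 µM Fluo-4 AM for 30 minutes, wash, and rest for 20 minutes in HEPES-buffered saline. Image at 20x and one frame per second, with low laser power and an open pinhole. Record a minute of baseline, add gently, follow for four minutes, then finish with 50 mM KCl to identify responsive neurons. Measure cell bodies, neurites and the whole field separately, which costs no extra CSF.

In week two, screen each donor on three preps against artificial and control CSF, using 30 µl each. Stored CSF turns alkaline as it loses carbon dioxide, so check the final pH, and match calcium and magnesium in your blank.

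Next, test the strongest samples with 50 µM AP5, 10 µM NBQX and 1 µM TTX separately, covering NMDA receptors, AMPA receptors and firing. Test calcium-free conditions too, with enough EGTA to cover the CSF's own calcium. A surviving response points to internal stores, which thapsigargin can confirm. Four conditions plus untreated CSF on three preps cost 150 µl. Stores can dominate the cell-body signal while NMDA receptors admit calcium elsewhere, probably in neurites, so if AP5 leaves cell bodies unchanged, check the neurite traces. Ruling those receptors out would need a direct influx assay such as ⁴⁵Ca uptake, if volume allows.

Then put about 100 µl through a rinsed 3 kDa filter. Activity in the filtrate suggests a small molecule, with glutamate the first to measure. Retained, heat-sensitive activity suggests a protein, making IgG depletion worthwhile. Save the remainder for confirmation, and report by donor, since cells aren't independent replicates.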